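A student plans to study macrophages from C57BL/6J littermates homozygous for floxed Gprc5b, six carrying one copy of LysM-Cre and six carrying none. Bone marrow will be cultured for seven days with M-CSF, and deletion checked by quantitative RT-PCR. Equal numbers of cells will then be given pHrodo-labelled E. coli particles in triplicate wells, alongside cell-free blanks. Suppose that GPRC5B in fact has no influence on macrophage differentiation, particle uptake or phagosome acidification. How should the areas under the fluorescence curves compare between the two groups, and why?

I'll follow a particle from the tube to the final number. It starts in neutral medium, where pHrodo is dim, and settles onto the cells. If it stays free or merely sticks to a cell surface, it contributes little, and the cell-free blank removes most of that background. If it is swallowed, it brightens as the phagosome acidifies. The area under the curve therefore reflects cell number, uptake and acidity over time. Equal numbers are plated, and by assumption GPRC5B affects neither the cells' differentiation nor the other two steps.

That leaves me asking whether Cre could make a difference, since only one group carries it. LysM-Cre is inserted into Lyz2, so those cells have one working copy of the lysozyme M gene, and Cre itself can stress cells at high levels. To separate the curves, either would have to change uptake or acidification by more than the ordinary variation between mice. Heterozygous LysM-Cre macrophages generally differentiate and phagocytose normally, and counting cells after the seven days corrects for any modest difference in yield. I would expect any effect to be small.

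Could having less lysozyme change what happens to the label afterwards? It might slightly slow digestion of the bacterial wall, but the dye needs only acid to fluoresce. Whether it remains on an intact particle or on fragments, it mostly stays in acidic compartments over an assay of a few hours. The remaining lysozyme and other hydrolases are still at work, so I see no substantial route for losing signal from just one group.

I expect the blank-subtracted curves to rise together and their areas to be about equal, with a knockout-to-control ratio near one, even when RT-PCR confirms efficient deletion. Both groups deliver similar amounts of dye to similarly acidic compartments.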